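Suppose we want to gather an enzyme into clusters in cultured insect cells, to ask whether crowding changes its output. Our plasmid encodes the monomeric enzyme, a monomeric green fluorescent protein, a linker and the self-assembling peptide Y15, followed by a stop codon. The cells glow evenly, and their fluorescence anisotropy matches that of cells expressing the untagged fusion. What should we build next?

Move Y15 to the N-terminus, or add an HA epitope after it. This tag can assemble poorly when it ends the chain, and unchanged anisotropy suggests failed assembly. The evidence is thin and comes from mammalian cells, so compare both new layouts with the original at matched expression.

Now, don't judge the repair by eye. Visible puncta appear to need cargo that oligomerizes, and ours is monomeric. Look for falling anisotropy, which can reveal clusters in evenly glowing cells. If you want granules too, co-express a tagged tetramer as a scaffold.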